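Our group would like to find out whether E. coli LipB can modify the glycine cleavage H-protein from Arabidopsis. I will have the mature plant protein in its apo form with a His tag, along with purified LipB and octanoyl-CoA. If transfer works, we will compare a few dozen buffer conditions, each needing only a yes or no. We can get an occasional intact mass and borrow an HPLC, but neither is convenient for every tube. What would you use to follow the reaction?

Try 12% SDS-PAGE first, with a short test of whether it separates your two forms. The added 126 Da looks too small for a gel, yet His-tagged E. coli GcvH runs visibly faster after octanoylation. That behavior is not established for the plant protein, so one trial gel should decide your readout.

As starting conditions, combine 5 µM LipB, 25 µM H-protein and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, with 200 mM NaCl. Prepare a matching tube without enzyme, and incubate both for two hours at 30 °C. Set aside some of the reaction without detergent in case you need a mass. Quench the remainder in SDS loading buffer at 1× final, and store it at −20 °C until you run it.

Load unmodified H-protein, the reaction product and a 1:1 mixture of the two in neighboring lanes, with similar total acceptor in each. Add the no-enzyme control and a lane of LipB alone. The mixture is the lane that matters most, because two forms in one lane reveal a real separation, whereas a slight offset between lanes may only reflect uneven running.

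Count the acceptor bands in the mixture, ignoring LipB. Use the separate lanes to see which band is which, and do not assume that the heavier form will be on top. With the E. coli acceptor, it is the lower one.

If the mixture gives two acceptor bands, run your buffer screen on these gels and score the enzyme-dependent band as product. If it gives one, submit the reserved sample for intact mass, since failed transfer and comigration would look alike. With a gain of 126 Da confirmed, try HPLC or native PAGE for the screen. With no gain, work on the reaction before choosing a readout.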